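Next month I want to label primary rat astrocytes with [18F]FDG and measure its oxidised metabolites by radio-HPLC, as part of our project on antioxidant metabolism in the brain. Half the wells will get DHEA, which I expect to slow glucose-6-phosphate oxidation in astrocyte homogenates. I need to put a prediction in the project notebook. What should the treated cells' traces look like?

My instinct is to predict a smaller oxidised peak, but the homogenate cannot justify that. It uses the natural substrate and lacks the transport, substrate levels and regulation of a whole cell.

HT29 cancer cells are the warning. DHEA inhibits their lysate reaction, yet the living cells take up more FDG and hold a larger share as the oxidised products FD-PGL/PG1. G6PDi-1 raises both measures as well. G6PD still helps make those products, since knocking it down without drugs lowers the share, while knocking down H6PD does little. Labs' findings don't all agree, and astrocytes may behave differently, so I have to find the direction myself.

I'll begin with matched wells in 1 g/L glucose. They will get 100 µM DHEA or vehicle an hour before FDG, followed by an hour of labelling. After washing, I'll count the radioactivity and divide by cell numbers from sister wells. Then I'll run the extracts and divide the FD-PGL/PG1 area by the total radioactive peak area, correcting for decay.

If the share goes down, I can keep the ordinary expectation for DHEA in these cultures. If it goes up, I can't use the peak to report inhibition, nor can I conclude that the drug failed. If it stays put, I need evidence of active drug and a peak well clear of background before interpreting it. I'll skip homogenates with FDG-6-phosphate, which can miss oxidation that cells carry out.

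Naming the enzyme takes its own experiment. I'll try rat G6PD and H6PD siRNA pools separately at 12.5 nM, with a non-targeting control, confirm depletion on a blot, and label drug-free at 72 h.

I'll write down that the peak could move either way, and book the first tracer delivery for DHEA against vehicle.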